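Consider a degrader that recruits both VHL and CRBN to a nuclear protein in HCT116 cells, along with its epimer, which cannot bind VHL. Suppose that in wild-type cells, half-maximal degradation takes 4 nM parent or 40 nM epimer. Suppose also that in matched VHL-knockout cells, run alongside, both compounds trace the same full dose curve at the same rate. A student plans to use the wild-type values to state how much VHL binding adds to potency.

**Question 1. When does comparing a degrader with its epimer give the wrong size for VHL's contribution?**

It does so when the compounds differ in their ability to degrade the target through the remaining ligase. The comparison then mixes the loss of VHL binding with that second difference. AB3067 behaves this way in HEK293 cells. Its epimer degrades BRD4 more potently than the parent and stays ahead when VHL is absent. Yet the parent itself becomes tens of times weaker without VHL. For a pair like that, the epimer comparison must be set aside, and the contribution is read from the unchanged compound in wild-type and knockout cells.

**Question 2. Is that difficulty present in the student's case?**

No. The deciding fact is that the two compounds give the same curve and rate in VHL-knockout cells. There, both can work only through CRBN. Any meaningful advantage or handicap on that route, whatever its cause, would have pulled the curves apart. Their agreement shows that this pair is matched in this cell background, so it is reasonable to attribute the gap in wild-type cells to VHL binding. The student already has the evidence needed to use the epimer in the ordinary way.

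**Question 3. How should the contribution be calculated and reported?**

First, take the two half-maximal degradation concentrations, or DC50 values, from wild-type cells at the same treatment time. Second, divide the epimer's value by the parent's:

Fold contribution = epimer DC50 ÷ parent DC50 = 40 nM ÷ 4 nM = 10.

Third, name the cell line and treatment time, and display the coinciding knockout curves beside the wild-type ones so that readers can see why the comparison is fair. The student should proceed as planned and state that VHL binding makes this degrader about ten times more potent in HCT116 cells.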